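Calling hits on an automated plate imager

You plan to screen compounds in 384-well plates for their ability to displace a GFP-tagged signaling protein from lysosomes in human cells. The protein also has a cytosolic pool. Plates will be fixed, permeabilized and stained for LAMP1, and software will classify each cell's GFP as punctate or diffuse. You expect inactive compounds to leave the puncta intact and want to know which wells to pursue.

Problem: A quick classification could reject active compounds or credit inactive ones. Processed cells can look normal despite a major loss of targeting, as happens with a GBF1 truncation at the Golgi. Conversely, methanol or detergent can largely erase STAT3's lysosomal localization. Results are mixed across labs, so check your own protein and protocol.

Action: Prepare live wells with vehicle, a treatment expected to displace the protein, and free GFP. Keep expression near endogenous levels. Mark lysosomes independently with a label that survives processing, and image confocally at 37°C, recording dim cytosol without saturating puncta. Mask from the marker, subtract background, and replace the two-way classification with 100 × lysosomal GFP / whole-cell GFP, using summed intensities.

Measure those wells again after fixation and after permeabilization, with unchanged settings. Fixed plates are adequate for the tested conditions if the percentages stay steady and any antibody stain for the protein agrees.

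Decision: Read the screen live until that agreement is shown, and pursue compounds that lower the live lysosomal percentage.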